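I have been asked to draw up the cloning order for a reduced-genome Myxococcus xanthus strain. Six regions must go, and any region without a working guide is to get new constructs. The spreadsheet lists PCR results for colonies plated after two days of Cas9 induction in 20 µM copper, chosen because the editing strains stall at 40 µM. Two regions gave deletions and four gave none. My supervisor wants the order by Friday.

The order depends on whether those four guides really failed, and they may just have lacked Cas9. Growth stalls at 40 µM under continuous expression, but cells can survive several times that briefly. I will grow the strains uninduced, wash them, give 200 µM copper for one generation, about four hours, and plate without inducer, having checked that the Cas9-free parent tolerates this dose. Rescue is not assured, so I will run the old induction alongside and screen about 300 colonies per guide. Only regions that still yield nothing go on the order.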